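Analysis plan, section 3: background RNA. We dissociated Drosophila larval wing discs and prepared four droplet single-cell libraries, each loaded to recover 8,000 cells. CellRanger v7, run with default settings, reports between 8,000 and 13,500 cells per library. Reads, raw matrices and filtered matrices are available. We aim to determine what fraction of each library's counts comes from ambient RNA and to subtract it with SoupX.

Cell calls will be settled first. Calls far beyond loading probably include empty droplets, which resemble pure contamination and can raise SoupX's estimate severalfold. Correcting the default matrices could therefore erase real expression.

For each library, we will plot a histogram of log UMIs per called barcode. Those with both surplus calls and a separate low peak will be rerun with `--force-cells=9600`, 20% above expected recovery. Part of that peak must remain visible, as evidence that the cap reaches beyond the good cells. Otherwise we will raise the cap.

Each library will then receive its own UMI threshold at the trough between peaks. Barcodes below it will be removed unless provisional clustering reveals distinctive markers. We will recluster, supply SoupX with retained counts, clusters and the complete raw matrix, and review `autoEstCont` before running `adjustCounts`.

Estimates far above the usual 0–10% will prompt another look at the calls. Because the margin rests on limited evidence, we will also check that caps of 9,000 and 10,500 give similar estimates.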